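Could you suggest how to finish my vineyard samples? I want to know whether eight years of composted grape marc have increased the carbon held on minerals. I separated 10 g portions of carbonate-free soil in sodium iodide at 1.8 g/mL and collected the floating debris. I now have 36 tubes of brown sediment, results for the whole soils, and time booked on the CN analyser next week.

Most people would first rinse the sediment until the salt was gone, but that would understate the pool you want. Your soil is now saturated with sodium. As the brine is diluted, particles probably disperse and organic matter dissolves, and faster spinning cannot bring dissolved carbon back. Three rinses can cost about a tenth of the soil's carbon, possibly more in your composted rows.

Instead, draw off all the liquid you can and leave the sediment unwashed. Move it into tared dishes, keeping any transfer water, and dry it to constant mass near 50 °C. Weigh it with the salt, grind everything, and keep it in a desiccator, since iodide takes up moisture.

Multiply the measured carbon concentration by that salty mass and divide by the starting dry soil mass. The extra weight exactly offsets the dilution. Add the floating pool and compare the total with your whole-soil value.

Before your booking, have the iodide powder tested to confirm it is free of C and N, and arrange halogen trapping with the operator.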